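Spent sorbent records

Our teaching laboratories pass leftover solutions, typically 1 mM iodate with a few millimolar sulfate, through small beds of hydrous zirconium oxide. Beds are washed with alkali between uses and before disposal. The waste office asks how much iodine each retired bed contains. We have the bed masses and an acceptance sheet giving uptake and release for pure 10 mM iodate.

1. Do not scale the sheet's residue by bed mass or by uptake. Either would probably overstate the iodine left. Alkali-resistant iodate builds up under strong, competitor-free loading but is usually slight with feeds like ours, perhaps because sulfate occupies the sites involved.

2. Load a fresh bed with real waste at its usual pH, because loading conditions determine the residue. Chloride or nitrate cannot replace sulfate, as both compete weakly.

3. Total (inlet concentration − outlet concentration) × fraction volume until the outlet stabilizes at the inlet value. Include negative terms, which represent displaced iodate.

4. Rinse briefly and elute with 0.1 M NaOH until release is negligible. Subtract the release from the total to estimate what remains.

5. Rinse, apply 0.1 M HCl until inlet and outlet pH match, and repeat several cycles. Acid restores uptake. Log the first cycle separately, since new material may retain more.

6. Assay the stripped solid for iodine and report that value, because small differences between totals are imprecise. Recheck for trace iodate, sulfate-free waste or prolonged contact, where retention is less well known.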